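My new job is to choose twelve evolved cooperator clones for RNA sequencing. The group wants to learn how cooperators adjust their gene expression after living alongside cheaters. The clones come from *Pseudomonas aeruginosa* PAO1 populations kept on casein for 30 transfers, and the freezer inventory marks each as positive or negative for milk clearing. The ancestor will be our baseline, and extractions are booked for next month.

I could end up profiling cheaters by mistake. An rpoS mutant keeps its halo while sponging off other cells' aminopeptidase, and its altered expression would masquerade as cooperator adaptation.

Each candidate must first show that it can use N-acetyl-L-glutamate as its only nitrogen, which these mutants generally cannot. I'll use 0.5% in ammonium-free M9 agar plus 0.5% sodium pyruvate, include ancestral and rpoS controls, and accept only strong growth after 24 hours at 37°C. This lightly tested screen can miss partial mutants, so my finalists also need intact rpoS and good solo growth on casein.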